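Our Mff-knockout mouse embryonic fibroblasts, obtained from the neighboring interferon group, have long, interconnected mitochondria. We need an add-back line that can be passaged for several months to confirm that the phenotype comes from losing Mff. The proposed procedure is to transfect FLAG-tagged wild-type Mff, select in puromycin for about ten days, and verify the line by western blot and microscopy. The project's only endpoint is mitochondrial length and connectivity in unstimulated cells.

Stable wild-type Mff can mislead when the aim is to restore MAVS-dependent IFN-β induction, because excess phosphorylation at its AMPK site can suppress that function. Such experiments call for transient expression or S146A, with a phosphorylation check. This project measures only mitochondrial shape, and phosphorylated Mff supports fission, so make the line as proposed.

1. Run a puromycin kill curve on the knockout cells. Sensitivity varies among fibroblast lines, and you want the lowest dose that kills all untransfected cells within a few days.
2. Transfect one culture with wild-type Mff and another with an equal amount of empty vector. The second culture controls for any effect of transfection and selection on the network.
3. Begin selection after one to two days and continue for about ten days. The delay allows the resistance gene to be expressed. Include an untransfected dish to show that the drug worked.
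4. Pool the surviving colonies and freeze early passages. Pooling reduces the influence of any unusual clone, and frozen stocks protect against loss of expression.
5. Blot for total Mff beside parental and vector-only cells, and stain for FLAG. These checks show how much protein is made, which cells make it, and whether it reaches mitochondria.
6. Plate all three lines at the same density in fresh medium, label the mitochondria, and image with identical settings. Crowding and nutrient supply can alter mitochondrial shape independently of genotype.
7. Measure length and connectivity on coded images from independent platings. Coding keeps expectations from affecting the scores.
8. Accept the rescue if the add-back shifts the network from the elongated vector-only pattern toward the parental one. Fission is the function under study, so morphology is the appropriate evidence.
9. Repeat the expression check periodically, because plasmid-derived pools can drift over months of culture.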